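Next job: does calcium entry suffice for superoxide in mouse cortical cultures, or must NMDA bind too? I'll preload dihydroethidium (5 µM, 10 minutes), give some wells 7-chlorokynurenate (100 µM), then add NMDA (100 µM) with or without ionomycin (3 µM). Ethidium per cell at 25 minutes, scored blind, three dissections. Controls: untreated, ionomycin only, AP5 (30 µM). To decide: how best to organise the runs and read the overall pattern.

The logic rests on 7-chlorokynurenate occupying the glycine site, which keeps the channel shut while NMDA can still bind the glutamate site. Ionomycin then supplies calcium separately, giving me binding alone, calcium alone, and both together.

My first worry is that ionomycin also releases stored calcium, moves protons and stresses mitochondria, any of which might change ethidium signal. But it is present at the same dose with and without NMDA. If it generates superoxide itself, ionomycin alone will show that. If it suppresses production enough to conceal calcium sufficiency, it should also blunt the response to unblocked NMDA and prevent rescue. To fake a binding requirement, its side effects would have to change specifically when NMDA binds a blocked receptor, which is unlikely.

Ionomycin could also release endogenous glutamate and so supply the ligand. That should be limited in freshly exchanged saline, and would matter mainly if ionomycin alone were positive. Adding AP5 to ionomycin would resolve it.

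I'll go ahead, running all conditions side by side from each dissection in low-magnesium saline with low, constant glycine and matched solvent. Antagonists go on before agonists, and I'll stagger additions so every well gets the same dye exposure and 25 minutes of treatment. I'll include ionomycin with 7-chlorokynurenate as the exact comparator for rescue, and use AP5 both against NMDA and in the rescue mixture. Sister wells with a low-affinity indicator can confirm blockade and comparable calcium rises.

If NMDA raises ethidium, 7-chlorokynurenate prevents it, ionomycin alone does little, and the three together restore an AP5-sensitive signal, I'll conclude that both calcium and agonist binding are needed. If ionomycin alone matches NMDA even with AP5, calcium delivered this way suffices. If only unblocked NMDA works, the result points to channel-local calcium or glycine-site occupancy, leaving the binding question open.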